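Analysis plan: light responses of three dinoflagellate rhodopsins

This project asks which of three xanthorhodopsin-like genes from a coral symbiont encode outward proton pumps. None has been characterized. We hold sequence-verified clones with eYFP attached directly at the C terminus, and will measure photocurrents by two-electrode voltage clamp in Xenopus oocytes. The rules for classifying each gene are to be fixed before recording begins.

No gene will be scored negative from its existing clone. A C-terminal fluorescent protein or small epitope can eliminate a functional pump's current despite visible surface expression, while untagged protein can fail through poor delivery.

1. We will retain any fusion that gives clear currents. For every other gene, we will prepare both an untagged version with its native C terminus and a redesigned version.
2. The redesign will contain, from the N terminus, rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten Coccomyxa rhodopsin residues, the candidate without any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.
3. All versions of a gene will share oocyte batches with a known pump. Cells will receive about 30 ng of cRNA and spend two to three days at 16°C in 1 µM all-trans-retinal. We will image surface fluorescence and measure light-minus-dark current from −120 to +30 mV.
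4. Current restored solely by removing eYFP will implicate the tag. If adding the leader raises both surface fluorescence and current, we will regard delivery as probably limiting.
5. Genes silent in every form will remain undetermined pending an independent assay with untagged protein. Growth or complementation work will also use untagged protein unless the fusion is demonstrably active.
6. For responsive constructs, we will substitute N-methyl-D-glucamine for sodium and aspartate for chloride, and test external pH from roughly 5.6 to 8.8. We will assign outward proton pumping if current survives the substitutions, remains outward and declines with negative voltage and external acidity.
7. A reversing current will prompt resequencing, because one substitution at the conserved helix III arginine can convert a pump into a proton channel.

Support for the redesign comes from essentially one protein, and whether the inserted signal acts by spacing, trafficking or both is unknown. We will therefore report results separately for every construct.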